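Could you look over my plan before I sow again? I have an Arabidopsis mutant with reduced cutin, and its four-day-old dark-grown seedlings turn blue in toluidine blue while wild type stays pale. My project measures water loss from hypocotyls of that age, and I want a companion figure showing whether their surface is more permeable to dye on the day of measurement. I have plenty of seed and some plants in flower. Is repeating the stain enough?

A seedling turns blue when dye crosses its cuticle and binds the cell walls beneath. The weakness may date from seed development or appear later, perhaps during rapid elongation. That ambiguity matters when someone uses seedlings to judge the barrier built in the seed, which calls for staining dissected embryos that are fully expanded but not yet dry. Your figure concerns the hypocotyl on day four, whenever its weakness began, so go ahead with seedlings.

Sow mutant and wild type in parallel on several plates. After stratification, give six hours of light and four days of darkness, matching your water-loss material. Cover the seedlings with 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20 for one minute, and wash gently to avoid injuring them. Take pictures with undyed controls, and note the proportion of stained hypocotyls and how far the colour extends.

If the difference holds, state that mutant hypocotyls are more permeable to toluidine blue at four days. Let your water-loss measurements speak for permeability to water.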